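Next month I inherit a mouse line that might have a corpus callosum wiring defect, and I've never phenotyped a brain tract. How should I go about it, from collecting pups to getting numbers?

Start with L1-stained coronal sections at P0 to P2, when the callosum has crossed and major defects are obvious.

1. Collect about six pups per genotype from at least three litters, with littermate controls. Record sex and weight, and keep tissue for genotyping. Check the background, since some 129 and BALB/c strains have spontaneous callosal defects.
2. Perfuse with 4% paraformaldehyde, postfix overnight at 4°C, and embed in 3% agarose.
3. Cut serial 60 µm vibratome sections. Practice on spare brains, because tilted cuts distort thickness.
4. Stain for L1CAM with DAPI, adding GFAP for midline glia. Look for failed crossing and Probst bundles, the tangles of uncrossed axons beside the midline. Check the anterior and hippocampal commissures too.
5. Measure midline thickness in Fiji at matched rostral, middle and caudal levels, blind to genotype. Include cortical thickness to account for smaller brains.
6. Report the proportions with complete, partial or absent callosa, and compare measurements with each animal as one replicate, accounting for litter.

For overall size, midsagittal callosal area at P21 is better. To trace misrouted axons, put DiI in fixed neonatal cortex for three to four weeks at 37°C. If the tract looks normal, targeting could still be wrong, so electroporate GFP at E15.5 and examine the opposite cortex at P14.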